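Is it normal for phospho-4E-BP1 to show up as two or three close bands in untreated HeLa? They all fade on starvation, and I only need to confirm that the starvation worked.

Yes, that's normal. 4E-BP1 is phosphorylated at several sites, and the differently phosphorylated forms separate into close bands at roughly 15 to 20 kDa, with the most heavily phosphorylated running slowest. Antibodies against phospho-Thr37/46 in particular pick up several of them.

Fading of all the bands is what you'd expect when mTORC1 is inhibited, so provided loading is even, your starvation worked and you can carry on. If you want a number, quantify the whole cluster together.

For a figure, add total 4E-BP1, which should shift towards the lower bands on starvation and shows that the protein is still there. A 15% gel and a 0.2 µm membrane help to resolve and retain it.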